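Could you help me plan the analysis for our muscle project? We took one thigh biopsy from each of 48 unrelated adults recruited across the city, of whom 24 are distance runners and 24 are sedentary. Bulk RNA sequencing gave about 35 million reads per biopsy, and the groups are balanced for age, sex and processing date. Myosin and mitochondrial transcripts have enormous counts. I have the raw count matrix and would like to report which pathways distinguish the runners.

I would use standard gene-set enrichment analysis (GSEA) with phenotype permutation.

That choice goes wrong when replicates are nearly identical, as they can be in cultured lines or inbred animals. Dispersion is then so low that gene scores keep rising with read count. A handful of abundant genes can lift a set above anything that shuffled labels produce, creating false enrichment.

Your biopsies come from 48 unrelated people. Dispersion between individuals is typically around 0.2, so biological variation overtakes counting noise at low counts. Beyond a few tens of reads, abundance adds little to a score, and your myosins gain no special advantage.

Here is the plan.

1. Filter out unexpressed genes and estimate dispersions from the raw counts in edgeR as part of routine quality control. Expect most to exceed 0.1.
2. Apply median-of-ratios normalization. Score each gene as the runners' mean minus the sedentary mean, divided by the sum of the two standard deviations. This is GSEA's default signal-to-noise ratio.
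3. Order the genes by average count and view boxplots of the scores in groups of 1,000. The boxes should hold a similar height once you pass the faintest genes.
4. Load the normalized matrix, group labels and pathway collection into GSEA. Keep the default weighted statistic and request 1,000 phenotype permutations, which 24 people per group easily support.
5. Report normalized enrichment scores and false discovery rates, and read the leading-edge lists to see which genes support each result. For pathways central to your paper, camera offers a useful second opinion.

You have no reason to switch to a preranked analysis. Mitochondrial genes tend to rise and fall together, and permuting genes ignores that correlation and can exaggerate significance. Permuting people keeps it intact.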